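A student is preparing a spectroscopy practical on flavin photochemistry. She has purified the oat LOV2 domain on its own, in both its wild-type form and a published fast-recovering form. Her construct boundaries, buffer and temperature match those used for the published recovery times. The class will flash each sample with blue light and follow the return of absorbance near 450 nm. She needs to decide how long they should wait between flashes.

Wait five published time constants, which allows about 99% recovery. Published rates become unreliable when LOV2 cages another protein. There, recovery mutations often raise dark activity, and deactivation may change far less than it does in the free domain, although reports are mixed and each fusion needs testing. These samples, however, are the isolated domain under the published conditions. There is no partner to leak, and absorbance reports the very process that was originally timed. Use the literature values, and confirm on the first trace that absorbance returns to baseline.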